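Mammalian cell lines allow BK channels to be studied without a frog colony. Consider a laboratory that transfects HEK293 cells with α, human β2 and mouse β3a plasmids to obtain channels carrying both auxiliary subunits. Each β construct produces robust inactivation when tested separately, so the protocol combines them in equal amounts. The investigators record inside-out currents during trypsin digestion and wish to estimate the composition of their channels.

The constructs were validated only separately, which does not reveal how they compete. In oocytes, equimolar β2 largely masks mouse β3a, although β3a inactivates faster, and a 4- to 24-fold β3a excess is needed. That unexplained bias may differ in HEK293 cells, so titrate afresh.

Hold α and β2 constant, and span equal doses through a 24-fold β3a excess, extending downward if β3a dominates. Convert plasmid amounts into the effective β2 fraction, p = sQ2/(sQ2 + Q3). For each assembly model, fit one advantage factor s to all digestion curves. Report composition only if that value suits every mixture.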